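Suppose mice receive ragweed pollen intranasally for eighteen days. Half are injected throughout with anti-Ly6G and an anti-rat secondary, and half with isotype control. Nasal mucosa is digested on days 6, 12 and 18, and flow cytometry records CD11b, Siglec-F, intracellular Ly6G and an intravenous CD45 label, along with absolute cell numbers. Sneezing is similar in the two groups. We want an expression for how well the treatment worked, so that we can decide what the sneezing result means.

Begin with what enters the count. The live, extravascular CD11b+ Ly6G+ gate collects both Siglec-F+ and Siglec-F− neutrophils.

1. On a given day, let their mean numbers in control mice be P and N. The control total is P + N.

2. Let treatment remove a fraction a of the first population and b of the second. We need two symbols because, over weeks, a can stay high while b is smaller or unsteady. The treated means are P′ = P(1 − a) and N′ = N(1 − b).

3. The usual measure of depletion is D = 1 − (P′ + N′)/(P + N). Substitution gives D = (aP + bN)/(P + N).

4. Write f = P/(P + N) for the Siglec-F+ share in controls. Then D = fa + (1 − f)b, which is a weighted average.

5. Even with f known, this is one equation with two unknowns. For illustration, take f = 0.4. A value of D = 0.5 follows from a = b = 0.5, but equally from a = 0.95 and b = 0.2. The first experiment halves both populations, whereas the second nearly eliminates one.

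6. To distinguish them, measure the components. Divide the gate at a Siglec-F boundary set by a fluorescence-minus-one control, and compute a = 1 − P′/P and b = 1 − N′/N. Multiply by 100 for percentages, and obtain confidence intervals with the mouse as the unit.

7. Since f, a and b can all drift, repeat this on days 6, 12 and 18, using that day's controls.

If b proves small, unchanged sneezing cannot exclude a role for Siglec-F− cells, because most were still present. The algebra always holds, but the expectation that a exceeds b rests on little evidence, and laboratories disagree. Your own estimates from step 6 provide the check.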